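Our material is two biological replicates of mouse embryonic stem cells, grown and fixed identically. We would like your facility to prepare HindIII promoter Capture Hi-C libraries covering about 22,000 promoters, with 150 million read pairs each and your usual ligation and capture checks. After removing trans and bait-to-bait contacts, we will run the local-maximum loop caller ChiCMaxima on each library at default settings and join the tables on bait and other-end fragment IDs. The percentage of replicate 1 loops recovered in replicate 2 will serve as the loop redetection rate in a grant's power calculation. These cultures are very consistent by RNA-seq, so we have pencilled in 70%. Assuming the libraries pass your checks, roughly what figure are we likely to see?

The quantity to estimate is the probability that a loop called in one library is assigned to exactly the same restriction fragment in the other. Consistent cultures and passed library checks make biological drift and failed capture unlikely limits, but each library remains an independent sample of ligation products.

Suppose 20–40% of the 150 million pairs survive as unique, captured, usable cis contacts. Across 22,000 promoters, that gives roughly 1,400–2,700 contacts per bait. HindIII fragments average about 4 kb, so some 500 lie within a megabase on either side. The average fragment therefore receives only a few reads, with more near the bait and fewer far away. Even a count of ten carries about 30% sampling noise.

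Such depth can reveal a broad region of enrichment, but a local-maximum caller must choose its summit. If three neighbouring fragments have expected counts of nine, ten and nine, noise largely decides which wins. Smoothing steadies the profile, yet leaves a rounded top whose highest point can still move. A shift of one fragment makes the join fail, although both libraries have detected the same loop. RNA-seq agreement gives no reassurance here, because it pools reads over predefined genes.

For an illustrative estimate, suppose half to two-thirds of replicate 1 loops are called somewhere nearby in replicate 2, since weak peaks will cross the threshold inconsistently. If each summit can fall on three to six similarly likely fragments, exact recovery is about 8–22%. These inputs are assumptions, but reaching 70% would require both regional detection and exact summit agreement to be around 85%, which is implausible at this depth.

The expected figure is therefore of the order of 10–20%, possibly lower, and it would substantially understate loop redetection, although findings on exact agreement between replicates differ among laboratories. The pencilled 70% should be dropped. The power calculation should instead use the measured recovery of calls sharing a bait and lying within a distance fixed in advance, such as 20 kb.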